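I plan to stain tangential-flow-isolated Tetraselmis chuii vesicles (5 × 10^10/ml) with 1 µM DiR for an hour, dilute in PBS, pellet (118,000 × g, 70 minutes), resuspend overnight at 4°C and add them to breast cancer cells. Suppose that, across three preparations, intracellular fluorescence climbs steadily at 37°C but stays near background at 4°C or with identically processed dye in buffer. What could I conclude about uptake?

Let's follow what else could make these cells glow. DiR can aggregate in PBS, and the spin could pellet those aggregates with the vesicles. But our dye-only sample sees the same tubes, spin and overnight hold, and stays dark, so aggregates are unlikely to supply much signal.

Next, pelleting could damage or clump vesicles, and DiR could pass from them into cell membranes. Gentle overnight resuspension limits clumping, while DiR's two long chains make exchange through water slow. Cold slows lipid transfer as well as endocytosis, so we cannot exclude some transfer, but it is a less likely source of steady intracellular accumulation. Simple sticking should also leave signal at 4°C.

Finally, the algal material might bring chlorophyll through filtration. Chlorophyll absorbs very little near DiR's roughly 750 nm excitation, so it should contribute little there, and any pigment signal inside cells would still reflect uptake from our preparation.

We can reasonably conclude that these cells internalise the labelled vesicles in a time- and temperature-dependent way, consistent with energy-dependent endocytosis. The result does not identify the endocytic route or show that cargo reaches the cytosol.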